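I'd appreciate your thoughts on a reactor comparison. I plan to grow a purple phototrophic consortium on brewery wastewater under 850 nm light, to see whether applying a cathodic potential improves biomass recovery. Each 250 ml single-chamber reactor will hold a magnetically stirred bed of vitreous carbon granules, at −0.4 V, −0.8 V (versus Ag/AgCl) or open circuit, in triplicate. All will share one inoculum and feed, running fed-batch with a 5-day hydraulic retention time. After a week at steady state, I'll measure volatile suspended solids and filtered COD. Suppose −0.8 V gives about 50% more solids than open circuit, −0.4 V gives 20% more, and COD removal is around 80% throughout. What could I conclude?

If this comparison misled me despite tidy triplicates, I would first suspect what was on the filter. Stirred carbon can shed fines that partly burn off as volatile solids. However, every reactor has the same bed and stirring, and a shared background would shrink the percentage difference. Faking the trend would require much more shedding at negative potentials, which is unlikely because these potentials do not corrode vitreous carbon.

Next I would suspect what never reached the filter, since polarisation might simply release attached cells. Taking a rough baseline of 500 mg/l and 50 ml withdrawn daily, a 50% gain is about 12 mg a day, or 90 mg a week. The open-circuit beds would have to keep accumulating that much extra biofilm while being scoured by stirring. That seems unlikely at steady state, and a single sloughing event would give a fading pulse. Protein measurements on the solids and granules would check both possibilities.

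I also wonder whether unpolarised granules could pass electrons between microbes and shift the baseline. They could, but they supply no sustained net current and are present in every arm. Open circuit remains the right control for applying a potential to this bed. Such transfer would matter if you claimed an advantage over a reactor without granules.

I would conclude that polarisation improves recoverable suspended biomass, by about 20% at −0.4 V and 50% at −0.8 V, without sacrificing COD removal. Since removal is similar, the observed yield per unit of COD removed rises by about the same amounts. This is consistent with extra carbon fixation or less carbon lost as gas, but it does not establish direct electron uptake, because hydrogen and the counter electrode can also contribute in a single chamber. Nor do solids alone show that the additional biomass is all purple phototrophs.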